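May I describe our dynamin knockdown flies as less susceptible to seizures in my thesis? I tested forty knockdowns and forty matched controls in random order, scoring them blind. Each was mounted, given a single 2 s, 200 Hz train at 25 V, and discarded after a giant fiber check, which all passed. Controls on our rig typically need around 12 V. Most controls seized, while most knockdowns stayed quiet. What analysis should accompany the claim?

Put the counts in a two-by-two table of genotype against seizure outcome and run a two-sided Fisher's exact test. Report each fraction seizing with a Wilson 95% interval, together with the difference between genotypes and its interval. Keep all the quiet flies in the denominators, since their giant fiber responses show that the preparations worked.

Apparent resistance becomes doubtful when an animal is brought up to the test voltage through a series of weaker trains. Those may protect it from seizing, and an endocytic knockdown may gain more protection than its control. Your flies each met 25 V as their first and only train, well above the usual control threshold. Earlier trains therefore cannot explain the difference, and you need no additional stimulation schedule.

If the interval for the difference excludes zero and the test agrees, go ahead and write that the knockdown reduces susceptibility to seizures evoked at 25 V. Include the train settings with that statement, as your measurement is the probability of seizing at this particular stimulus.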